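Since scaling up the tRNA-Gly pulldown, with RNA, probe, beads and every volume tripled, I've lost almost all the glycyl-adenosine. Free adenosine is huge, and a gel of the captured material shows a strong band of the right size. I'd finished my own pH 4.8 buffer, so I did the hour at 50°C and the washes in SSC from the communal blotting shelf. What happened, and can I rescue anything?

The SSC almost certainly deacylated your tRNA. It is about pH 7, where an hour at 50°C hydrolyses most of the glycyl ester, leaving intact tRNA that yields free adenosine.

You can't recover the original charging information. Any undigested tRNA can still serve for modification analysis, or be recharged with glycyl-tRNA synthetase as a standard.

For the repeat:

- Remake your pH 4.8 buffer at the original salt concentration, and use it for both hybridization and washes.
- Keep the digest acidic too, then chill and analyse promptly.
- If you have acid-stored input left, first compare small captures in both buffers. Glycyl-adenosine returning only at pH 4.8 confirms the cause, and you can go back to triple scale.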